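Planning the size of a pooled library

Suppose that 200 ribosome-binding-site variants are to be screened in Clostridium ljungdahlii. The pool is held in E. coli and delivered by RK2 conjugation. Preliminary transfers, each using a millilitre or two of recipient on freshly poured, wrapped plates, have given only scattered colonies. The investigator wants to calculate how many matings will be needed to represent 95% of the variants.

For V equally abundant variants, an expected coverage P requires about N = −V ln(1 − P) independent transconjugants, here 600. Dividing this by the preliminary yield would inflate the workload, because small, moist matings are needlessly unproductive. Improve delivery before calculating.

Water is the first thing to control. Age rich, antibiotic-free 1.5% agar for two weeks, or give it one to two days inverted and unsealed at 37 °C, then equilibrate it anaerobically. Next, increase the input, since only a few recipients per million acquire the plasmid. Each plate should receive cells from about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of washed donor harvested at 0.2–0.5, spread in approximately 100 µL overall. Incubate unwrapped and anaerobically at 37 °C for 12–20 hours, allowing complete drying. Select the recovered cells within 1.5% low-melting agarose.

These cell amounts are working values, and the gain from drying may differ between laboratories. Measure the new yield in triplicate, divide 600 by the mean, and add a margin for sibling colonies and uneven variant abundance.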